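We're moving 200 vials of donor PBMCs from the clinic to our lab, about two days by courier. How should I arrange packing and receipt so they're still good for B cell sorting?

Assuming they're already cryopreserved, use a liquid nitrogen dry shipper that holds below minus 150°C, ideally rented from a specialist courier. Send two shipments with each donor's vials split between them, so one mishap can't cost you a donor.

1. Confirm that the shipper fits your boxes and has at least seven days of hold time. Charge it as instructed, usually over 24 hours, pour off free liquid and check its weight.
2. Arrange the transfer agreement, permits and classification beforehand. Potentially infectious samples usually travel as UN3373, with cryogenic-rated secondary packaging and absorbent.
3. Organize boxes and the manifest in advance, then load quickly, because repeated warming damages cells.
4. Ship on Monday or Tuesday with a temperature logger. Specify upright transport, since tipping sharply reduces hold time.
5. Have rack space and a named recipient ready. Transfer straight to vapor-phase storage, check labels in nitrogen vapor and download the logger.
6. Thaw a spare vial before releasing the second shipment. Aim for over 80% viability, and check B cell recovery with your sorting panel.

Dry ice is a reasonable fallback for two days, particularly if the cells have only been held at minus 80°C, though recovery may suffer. Use a vented, insulated box with enough for five days. If the cells are fresh, have the clinic freeze them first.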